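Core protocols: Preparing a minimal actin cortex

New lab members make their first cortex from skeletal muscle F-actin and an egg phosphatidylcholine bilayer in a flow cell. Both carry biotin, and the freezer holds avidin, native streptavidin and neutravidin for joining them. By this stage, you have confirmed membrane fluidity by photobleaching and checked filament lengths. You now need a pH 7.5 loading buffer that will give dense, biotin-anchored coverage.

People usually add salt to suppress sticking, but this can also keep filaments from reaching avidin's biotin pockets.

1. Match KCl to the linker. Use 50 mM for avidin to preserve attraction, 0.5–1 M for native streptavidin to screen repulsion, and either 50 mM or 1 M for weakly charged neutravidin.
2. Inspect coverage after ten minutes, since these pairings have only qualitative support. If filaments hover over bare membrane, adjust salt first.
3. Check specificity separately with biotin-blocked linker, because stuck filaments can look tethered. Choose neutravidin if many remain.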